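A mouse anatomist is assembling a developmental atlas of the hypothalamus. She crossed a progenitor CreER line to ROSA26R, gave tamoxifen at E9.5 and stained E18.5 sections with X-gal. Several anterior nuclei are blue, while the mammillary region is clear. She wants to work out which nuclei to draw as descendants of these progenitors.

A neuron turns blue only if its ancestor recombined and it still expresses detectable reporter. Therefore:

Blue neurons = descendant neurons × fraction recombined × fraction of those staining.

Any factor near zero produces a blank. Check recombination timing and efficiency first, since suitable drivers let ROSA26R label most adult forebrain neurons. Labs disagree about the last factor: qualitative evidence suggests unexplained misses in Fgf8-CreER and Fgf17-CreER lineages, even at E18.5. Before excluding the mammillary region, test that factor with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which marks neurons but misses progenitors, matching age, tamoxifen and sections. Tau-only label suggests ROSA26R overlooked descendants.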